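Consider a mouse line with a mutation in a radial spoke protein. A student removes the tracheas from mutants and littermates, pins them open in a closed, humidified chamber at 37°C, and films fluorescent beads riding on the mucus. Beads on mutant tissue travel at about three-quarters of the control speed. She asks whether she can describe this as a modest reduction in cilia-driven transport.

When would we distrust a mild deficit like this? We would distrust it in a breathing mouse, where expiration can move mucus well enough to disguise motionless cilia. Labs disagree about how much, so there you would check by measuring immediately after euthanasia, at body temperature.

But her tracheas are lying open in a chamber. No breath passes over them, and the cilia are what move the beads. She should divide mean mutant speed by mean control speed, count each mouse as one replicate, and report the modest reduction she sees.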